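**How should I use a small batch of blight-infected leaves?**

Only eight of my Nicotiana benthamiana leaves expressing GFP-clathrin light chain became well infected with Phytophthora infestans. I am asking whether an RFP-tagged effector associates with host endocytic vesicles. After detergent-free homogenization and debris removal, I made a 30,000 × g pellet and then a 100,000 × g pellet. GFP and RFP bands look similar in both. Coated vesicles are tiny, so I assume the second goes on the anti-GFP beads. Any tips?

Make the 30,000 × g pellet your main pull-down. Expect effector to co-purify well from it and weakly at best from the faster one.

Vesicle size misleads here because plant clathrin stays on through arrival at the early endosome. Your beads can therefore catch larger compartments, which is the likely reason the slower pellet works better. Similar crude bands tell you little, as the RFP in the fast pellet could be travelling in the pathogen's own vesicles.

Resuspend without detergent, bind to anti-GFP beads, wash and blot for both tags. Since you already have the second pellet, capture it separately and load the same leaf equivalents. Judge the two by total eluted RFP and by RFP divided by eluted GFP. Support for this preference is qualitative and covers very few effectors, so yours is worth checking.

Before claiming association, show that the eluate lacks Golgi, chloroplast and endoplasmic reticulum markers. With your next batch, confirm that an RFP-tagged secreted protein that remains outside host cells is not captured, and that effector expressed in the host cytoplasm without its signal peptide does not bind the bait.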